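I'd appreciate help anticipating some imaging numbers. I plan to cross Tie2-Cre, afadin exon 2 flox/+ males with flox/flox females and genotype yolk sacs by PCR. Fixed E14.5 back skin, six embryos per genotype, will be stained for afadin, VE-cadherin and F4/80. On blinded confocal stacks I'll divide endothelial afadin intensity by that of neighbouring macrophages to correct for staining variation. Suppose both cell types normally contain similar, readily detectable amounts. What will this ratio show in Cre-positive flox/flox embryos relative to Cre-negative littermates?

Let's draw the fraction, with endothelial afadin on top and macrophage afadin underneath. In Cre-negative embryos we expect about 1. For that to fall in mutants, the top must lose protein while the bottom keeps it.

First, could the endothelium retain afadin? Tie2-Cre starts working around E7.5 to E8.5 and is usually efficient, giving us roughly six days. Even with a generous two-day protein half-life, that leaves about an eighth, and a few cell divisions dilute it to a few percent. Most endothelial cells would have to escape recombination to hide the loss, which is unlikely.

Now we trace the denominator. Skin macrophages at E14.5 derive largely from yolk sac progenitors, directly or through the fetal liver. Those progenitors arise from Tie2-expressing haemogenic endothelium, as do the later blood stem cells. Deletion is inherited whether or not a macrophage still expresses Tie2. We should therefore expect most F4/80-positive cells, roughly 80 to 90 percent or more, to be deleted too, with a similar five or six days to lose their protein.

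Let's put illustrative numbers side by side, with 100 units of true signal and 10 of background. Controls give 110/110. With an intact reference, mutants would give about 15/110, or 0.14. With both lineages deleted, we get something like 15/20, or 0.75, and possibly 15/15. Subtracting background only leaves us dividing two numbers near zero.

So we should expect a noisy ratio near the control value, or only modestly shifted, even when the endothelial knockout is excellent. It would falsely suggest failed deletion. We should instead normalise to cells outside the Tie2 lineage, such as keratinocyte junctions in the same stack, and report background-subtracted endothelial and macrophage intensities separately, with littermates stained together. Both should fall sharply, which also means that any phenotype cannot automatically be assigned to endothelium alone.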